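In legume nodules raised without nitrate, two days at just 0.5 mM nitrate can lower leghemoglobin transcripts by roughly one-third to two-thirds, depending on the gene. A control given this dose because it permits nodulation may therefore already be repressed, making the response to higher doses look smaller and distorting comparisons between genes. A dose that allows an organ to form need not leave its gene expression unchanged, and a control containing the treatment cannot reveal the response to that dose.

This repression occurs in Lotus japonicus MG-20, where it depends at least partly on the nitrate-response regulator NLP4. Losses of leghemoglobin protein or nitrogen fixation shouldn't be assumed from it. Other legumes may respond differently, and the effect of continuous feeding isn't established, since plants might acclimate or deplete the nitrate between waterings. In any effectively nodulated legume, include both 0 mM and your routine dose by default, rather than borrowing a correction factor. It costs only one extra group.

A workable recipe is to grow inoculated plants on nitrogen-free B&D solution until four weeks after inoculation, then give 0, 0.5, 5 or 10 mM KNO₃ for two days. Include 10 mM KCl for two days as a salt control. Harvest all groups at the same age, because Lb1 and Lb2 expression falls as Lotus nodules age. Measure each leghemoglobin gene separately by qRT–PCR. In Lotus, the nearly identical Lb1 and Lb2 can be distinguished with a primer in the 3′ untranslated region of Lb1 and one in the 5′ untranslated region of Lb2. Normalize to the geometric mean of two stable reference genes, such as ubiquitin and eIF4A, and report changes against the 0 mM group.

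If your conclusion depends on continuously fed controls being unrepressed, check first. Grow about five plants without nitrate and five on your routine dose, then compare leghemoglobin transcripts, plant mass and nodule mass at matched ages. If growth or nodule development differs, give some nitrate-free plants that dose for two days to separate nitrate's effect from development.

Low nitrate remains appropriate for sustaining uninoculated or non-fixing plants and for raising seed. Keep it as your control if you are asking what happens when nitrate rises from that level, or if the check excludes a difference large enough to matter, and report the comparison as low versus high nitrate. Otherwise, use a nitrate-free baseline.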